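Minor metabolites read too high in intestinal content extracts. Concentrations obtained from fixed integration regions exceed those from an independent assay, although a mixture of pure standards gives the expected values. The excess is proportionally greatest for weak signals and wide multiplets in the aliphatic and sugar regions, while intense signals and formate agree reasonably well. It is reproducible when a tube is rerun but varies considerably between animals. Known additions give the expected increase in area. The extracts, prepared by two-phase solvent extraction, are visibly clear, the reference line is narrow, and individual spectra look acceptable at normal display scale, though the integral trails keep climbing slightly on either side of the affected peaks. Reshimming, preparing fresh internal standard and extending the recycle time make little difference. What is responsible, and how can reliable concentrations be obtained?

The likeliest cause is a broad, unresolved background beneath the peaks, from soluble polysaccharides, mucin fragments, peptides or bile salt aggregates. These can survive two-phase extraction in a perfectly clear solution. Fixed regions count this background as metabolite, hence the climbing trails and the larger error for weak, wide multiplets. Known additions behave normally because they test the slope, whereas this error is an offset.

To confirm it, overlay spectra from several animals and the standard mixture at high vertical gain, looking for baselines fanning apart at 1 to 5 ppm. Then compare a bad extract before and after 3 kDa ultrafiltration, or run CPMG with about 80 ms total echo time. The floor should drop and the trails level off.

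Existing spectra can often be rescued by fitting metabolite lineshapes together with a smooth background. Alternatively, subtract from each point the minimum within about 175 Hz either side (at 700 MHz), rezero on a signal-free region and exclude the area around water. Tune that width against ultrafiltered aliquots, then use it throughout. For isolated peaks, subtracting a local baseline anchored on both sides is sufficient. Keep the baseline stiff so that it does not swallow weak multiplets, and avoid a single correction factor, because the background differs between animals.

For future samples, I would skip the solvents, which can lose metabolites, and ultrafilter buffer extracts routinely, washing glycerol out of the membranes first and adding the internal standard afterwards. CPMG saves preparation but needs calibration for T2 losses. Validate any route against the independent assay in animals with high and low backgrounds. Any metabolite still reading high probably overlaps another sharp signal and needs a different resonance or a chromatographic assay.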